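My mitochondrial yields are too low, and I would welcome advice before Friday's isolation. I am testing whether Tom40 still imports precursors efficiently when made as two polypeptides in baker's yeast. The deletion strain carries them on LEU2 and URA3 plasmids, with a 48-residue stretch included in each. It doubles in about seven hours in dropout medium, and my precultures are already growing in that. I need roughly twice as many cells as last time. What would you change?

The usual first move is to finish with one night in rich medium, trusting the essential gene to hold both plasmids in place. That trust fails here because the repeated stretch may recombine into intact TOM40. Cells can then abandon the second plasmid, grow faster and contribute normal mitochondria that disguise the import defect.

Double your culture volume and continue omitting both leucine and uracil right up to harvest. Apply the same rule to all plates and starters, since uninterrupted selection can keep the full-length protein below detection.

Plan backwards from Friday using time = doubling time × log2(target OD/starting OD). At seven hours per doubling, going from 0.1 to 0.8 takes 21 hours. Use glucose at 30°C, confirm that your target is still in log phase, and grow a doubly marked full-length control in the same medium.

Reversion this rapid is only sparsely documented, and selection may spare some recombinants. Before assaying import, probe the mitochondria for both polypeptides next to the control. If intact Tom40 appears, discard them and restart from frozen stock.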